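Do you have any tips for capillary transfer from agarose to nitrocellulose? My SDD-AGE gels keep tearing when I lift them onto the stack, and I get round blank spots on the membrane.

The round blank spots are almost certainly trapped air bubbles, and the tearing comes from lifting a soft gel without support. Both improve if you stop picking the gel up. Leave it in its casting tray, rinse briefly in transfer buffer to remove SDS foam, and lay the prewetted nitrocellulose on top, middle first. Add a wet sheet of blotting paper, roll gently, cover with a stiff plastic plate and flip the whole sandwich. Slide the tray away, then ease the paper, membrane and gel onto the stack together. Any remaining bubbles will be visible through the gel.

I'd transfer downward, which avoids crushing the gel. From the bottom, use about 5 cm of dry blotting paper or paper towels, a few dry sheets of thin filter paper, one wet sheet, the membrane, the gel and three wet sheets. Lay a wet wick across the top with both ends in raised reservoirs of TBS. Roll each wet layer with a pipette, and frame the gel with Parafilm so the wick can't touch the dry stack. Add only a light, flat weight and leave it overnight at room temperature.

If the gel still tears, cast it at 1.5 to 1.8 percent agarose and about 5 mm thick, and let it set fully. Add the SDS to 0.1 percent after melting, swirling gently to avoid froth. Run at around 3 V/cm, in the cold room if it gets warm, and let it cool before handling.

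Should spots persist, look at the membrane before assembly. Patches that stay bright white haven't wetted, often because of grease or age, so float it on water before submerging it, handle it with forceps, and replace it if it wets unevenly. Ponceau staining after a lysate transfer will reveal gaps before you spend antibody. Vacuum blotting is a good, faster fallback if you can borrow the apparatus.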